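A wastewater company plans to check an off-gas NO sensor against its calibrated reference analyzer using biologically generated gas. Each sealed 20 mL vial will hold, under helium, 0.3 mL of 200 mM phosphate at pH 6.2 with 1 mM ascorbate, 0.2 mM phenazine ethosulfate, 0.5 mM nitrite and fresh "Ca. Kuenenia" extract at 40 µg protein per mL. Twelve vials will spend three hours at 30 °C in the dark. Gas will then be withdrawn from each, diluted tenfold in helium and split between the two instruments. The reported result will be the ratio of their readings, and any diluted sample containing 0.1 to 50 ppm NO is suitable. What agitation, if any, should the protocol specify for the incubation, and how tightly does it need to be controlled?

My first thought is that agitation should hardly matter, because both instruments see the same gas and differences in yield cancel in the ratio. It could still matter if it pushed samples outside the usable range.

Could there be too much NO? Each vial holds 0.3 mL × 0.5 mM = 150 nmol of nitrite. Assuming atmospheric pressure, the headspace holds 19.7 mL ÷ 24.9 mL/mmol = 0.79 mmol of gas. Complete conversion gives 150 nmol ÷ 0.79 mmol = 190 ppm, or 19 ppm after tenfold dilution, safely below the ceiling. Reaching the floor takes only 0.1 ÷ 19, or about 0.5%, conversion.

Could NO stay trapped in still liquid? Spread over roughly 3 cm², the depth is 0.3 mL ÷ 3 cm² = 0.1 cm. The diffusion time is about (0.1 cm)² ÷ (0.00002 cm²/s) = 500 seconds, short against three hours. NO is also poorly soluble, so nearly all of it ends up in the headspace. The reagents are dissolved, leaving nothing that needs to be kept suspended.

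Could lingering NO inhibit the enzymes or be consumed? Haem proteins might bind or reduce some, and shaking might lessen that. However, no ammonium is supplied to support hydrazine synthesis, and helium excludes oxidation by oxygen. I don't know this extract's activity, but with fresh material, ample reductant and a mediator, net conversion below 0.5% seems unlikely, and the reference analyzer would reveal it directly.

I would specify no agitation: mix once at assembly and leave the vials standing upright, with no speed or tolerance to control. I expect usable samples below about 19 ppm. I am fairly confident about the yield, and very confident that controlled shaking would add nothing useful to the comparison.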